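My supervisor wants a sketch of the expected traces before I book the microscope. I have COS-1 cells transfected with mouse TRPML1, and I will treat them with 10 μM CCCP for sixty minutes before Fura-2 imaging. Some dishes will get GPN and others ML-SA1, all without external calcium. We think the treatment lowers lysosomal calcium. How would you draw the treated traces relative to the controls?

The usual approach is to shrink both traces along with the store, but that assumes gating stays constant. CCCP-derived ROS keep TRPML1 sensitized, which both leaks calcium and speeds agonist-evoked release. As an illustration, twice the open probability at three-quarters of the driving force gives 1.5 times the release rate.

Draw GPN lower and ML-SA1 higher, even for transfected cells. Then measure the sizes with nonsaturating agonist, dividing each baseline-corrected treated peak by its control. Ratios on opposite sides of one, as drawn, would suggest a tonically active channel.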